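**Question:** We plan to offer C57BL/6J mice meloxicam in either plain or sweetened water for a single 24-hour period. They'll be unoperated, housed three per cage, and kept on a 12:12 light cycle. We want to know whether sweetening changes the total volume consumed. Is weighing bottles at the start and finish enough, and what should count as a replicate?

**Best answer:** You'd be summarising uneven intake with one number. That misleads when a total is taken as proof that a short-lived substance was present throughout. With meloxicam, nocturnal drinking and a half-life near 2.3 hours let daytime plasma fall below the estimated therapeutic range. Five days at 20 mg/kg/day can also damage the gut and sicken females especially, so sustained analgesia calls for another drug or route.

Your mice may well have those troughs, but your question is about the total itself. A millilitre counts equally whenever it is drunk, and no postoperative pain relief depends on its timing.

Two weighings will do. Randomise cages within each sex, start them at the same hour, and subtract losses from bottles on empty cages. Analyse consumption per unit body weight, with each cage as one replicate.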